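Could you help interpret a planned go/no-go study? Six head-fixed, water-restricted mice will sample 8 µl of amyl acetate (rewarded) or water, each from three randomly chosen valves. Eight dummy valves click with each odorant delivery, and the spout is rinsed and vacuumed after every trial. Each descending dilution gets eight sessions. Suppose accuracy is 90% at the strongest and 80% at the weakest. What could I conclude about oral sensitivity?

Start with what distinguishes your two trial types besides amyl acetate. Choosing among three valves makes any single valve's sound less useful, but as you describe it, the eight dummy valves fire with odorant deliveries and not with water. Rewarded trials then produce nine clicks together and unrewarded trials one. Masking only works if it accompanies both. This difference is easily heard or felt through the apparatus, and thirsty mice should learn it well enough to account for 80% accuracy on its own.

Your descending series makes that harder to spot. The sound stays constant as the chemical fades, while eight sessions per step provide ample practice at switching cues. A modest fall from 90% to 80% is just what you might see if the ester helped at first and the clicks sustained performance later. Rinsing and vacuuming deal with liquid carryover but leave this cue untouched.

You therefore could not conclude that the mice detect the weakest dilution, or put any bound on their oral threshold. Fire the dummy valves identically on every trial, then run sessions with water in all six clean lines while keeping the reward assignments. Accuracy should fall to about 50%, whereas I would expect it to stay well above chance with the present arrangement. Once that control passes, repeat the dilutions in interleaved order. If the dummies already fire on water trials too, the same control would establish whether your 80% reflects chemical detection, with the threshold lying below your weakest dilution.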